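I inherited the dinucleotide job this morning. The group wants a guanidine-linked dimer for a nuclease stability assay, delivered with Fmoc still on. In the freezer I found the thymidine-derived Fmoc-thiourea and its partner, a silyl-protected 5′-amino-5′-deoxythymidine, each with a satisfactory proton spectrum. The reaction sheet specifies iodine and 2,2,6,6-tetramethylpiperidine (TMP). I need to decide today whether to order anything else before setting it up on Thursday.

I will start with what has to react. Iodine and base remove sulfur from the thiourea to give a carbodiimide, and my amine must capture it before anything else does.

Could the base get there first? That happens when the intended partner is a secondary amine, such as the ring NH of a morpholino. TMP is secondary too, and its methyl groups do not keep it out of that competition. Its adducts become the main side products. For such a job I would order N-ethylmorpholine and use a large excess, which helps the yield without stripping Fmoc.

My partner, though, reacts through its 5′-amino group, which is primary. This is exactly the kind of coupling that the iodine/TMP procedure serves in deoxynucleic guanidine synthesis, so I have no reason to change bases.

I will set it up according to the sheet. As usual, I will look for the product itself, at the sum of the two neutral starting masses minus 33.99 Da, before purifying. Nothing extra needs ordering.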